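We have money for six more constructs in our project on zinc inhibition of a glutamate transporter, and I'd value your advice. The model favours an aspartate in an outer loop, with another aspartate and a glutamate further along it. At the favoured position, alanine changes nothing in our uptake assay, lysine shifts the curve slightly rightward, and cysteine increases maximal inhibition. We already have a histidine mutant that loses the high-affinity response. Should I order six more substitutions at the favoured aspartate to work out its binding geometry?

Spend the money on the other candidates, starting with alanine at each of the two untested acidic residues. Your favoured aspartate can lose its carboxylate without consequence, which suggests the loop may be modelled wrongly. The other effects don't restore the case, as lysine needn't touch the site to disturb it and cysteine may give zinc a contact of its own. More substitutions there could yield more shifts without locating the metal.

First verify that the new mutants reach the surface and transport well. Then run submicromolar to millimolar zinc curves with wild type and your histidine mutant as references, recording both the potency and the depth of high-affinity inhibition. An alanine mutant that approaches the histidine control marks a much better candidate, and deserves your remaining constructs.

Meanwhile, look for a zinc-bound structure, or a collaborator who can obtain one, and measure how far all three carboxylates lie from the metal. That check matters because results elsewhere are inconsistent, and a real ligand is sometimes expendable. Until then, describe the original aspartate as not required for inhibition and questionable as a contact.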